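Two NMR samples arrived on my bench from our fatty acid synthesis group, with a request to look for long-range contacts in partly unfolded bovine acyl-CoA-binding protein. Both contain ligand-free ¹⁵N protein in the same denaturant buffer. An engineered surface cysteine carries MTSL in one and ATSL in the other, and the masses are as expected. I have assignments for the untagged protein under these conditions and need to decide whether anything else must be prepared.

These two should be enough. The case that calls for an ascorbate-reduced MTSL reference is a label on a swinging phosphopantetheine arm, which ATSL can immobilise in two lasting states, giving doubled signals. Acyl-CoA contains that arm, but my protein is ligand-free and tagged directly on a side chain, so the concern does not apply. After my normal check that the control has single peaks close to the untagged positions, I will record amide proton R₂ for each tube and subtract the ATSL values from the MTSL values.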